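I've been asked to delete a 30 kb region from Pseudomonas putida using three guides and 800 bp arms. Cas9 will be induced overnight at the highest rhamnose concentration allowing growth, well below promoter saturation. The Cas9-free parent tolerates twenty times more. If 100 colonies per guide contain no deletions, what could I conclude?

I'd be judging everything at one input strength, and weak responders read as zero until their threshold is crossed. Some embryonic neurons seem to ignore stripes of guidance protein, yet collect on stripes five times stronger. My guides might similarly need more Cas9, so I could wrongly call them dead. I could only claim frequencies below about 3% under this induction.

The growth limit needn't be my editing limit. Myxococcus survives a short exposure far above it, which can bring out weak guides, though that's only a suspicion for Pseudomonas. Before rejecting any guide, I'll try one-generation pulses around five times the growth-arresting concentration and plate without rhamnose. I'll compare survival and confirmed deletions with uninduced and mildly induced controls, screening about 300 colonies each.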